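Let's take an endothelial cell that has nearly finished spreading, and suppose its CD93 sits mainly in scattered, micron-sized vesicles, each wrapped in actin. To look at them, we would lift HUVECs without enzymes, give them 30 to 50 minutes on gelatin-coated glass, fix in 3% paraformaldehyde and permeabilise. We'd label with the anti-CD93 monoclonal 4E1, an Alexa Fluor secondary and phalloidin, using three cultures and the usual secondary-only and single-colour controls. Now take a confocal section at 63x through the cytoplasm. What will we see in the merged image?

The image depends on whether the structures survive preparation and whether the microscope can resolve them. Non-enzymatic lifting preserves the CD93 ectodomain, paraformaldehyde preserves F-actin for phalloidin, and permeabilisation gives the antibody access to vesicle interiors. Nothing in that sequence should erase the supposed arrangement.

Resolution is the first consideration. A high-aperture 63x objective resolves roughly 0.2 to 0.25 µm laterally and 0.6 to 0.8 µm axially. A micron-sized vesicle is therefore about four or five resolution elements wide, enough for its actin coat to appear as a ring when sectioned near the equator. The much smaller gap between membrane and coat cannot be resolved, so the signals will overlap at the rim. Vesicles would need to be around half a micron or smaller for most to merge into featureless spots.

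Another possibility is that 4E1 recognises something besides CD93, which secondary-only and single-colour controls would not detect. To change the picture, however, the cross-reacting protein would have to rival CD93 in signal. HUVECs express CD93 abundantly, the reagent is a monoclonal against it, and nothing given suggests such a competitor. Knockdown could confirm specificity, but this possibility does not alter the prediction.

With CD93 displayed in green and phalloidin in red, the merged section should show scattered green spots or small rings, about a micron across, each bordered by red actin, with yellow where the signals meet. Larger vesicles cut centrally may have a dim lumen, while smaller or grazed ones will look like filled yellowish dots. Cortical actin, and any stress fibres in the plane, will appear mainly red.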